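A normal parC sequence seems to show that the cattle bacterium Mycoplasma bovirhinis is susceptible to fluoroquinolones. Yet many isolates have a second, divergent version that the standard primers miss, and the telltale mutation often lies only there.

Similarly, a low count of cells stained for S100B seems to show that a mouse brain region has few astrocytes, although in some regions many lack that marker. Each probe sees a subset, which gets mistaken for the whole.

**Exercise**

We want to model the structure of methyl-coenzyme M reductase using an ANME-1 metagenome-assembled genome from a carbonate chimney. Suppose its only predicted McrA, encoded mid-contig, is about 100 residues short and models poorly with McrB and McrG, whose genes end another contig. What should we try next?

**Solution**

Our candidates all came through one selective step, which can hide alternatives. The gene caller, like the primers or the stain, reports what it recognises, and can omit a gene interrupted by assembly. We may be modelling the wrong subunit and blaming the enzyme.

ANME-1 can carry a truncated 1.4 kb mcrA in addition to a full-length operon copy that appears only as an unannotated fragment. Check the short gene for flanking XerC/XerD-type integrases, then search all six frames of the DNA after mcrG with full-length McrA. If a fragment appears, recover the rest through the assembly graph, long reads or PCR, and model that copy.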